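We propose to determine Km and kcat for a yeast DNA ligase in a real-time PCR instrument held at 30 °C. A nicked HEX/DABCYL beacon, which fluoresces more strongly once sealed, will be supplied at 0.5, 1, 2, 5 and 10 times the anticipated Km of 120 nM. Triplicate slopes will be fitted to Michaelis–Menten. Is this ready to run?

Review: The plateau rests on the two heaviest loadings of a signalling molecule, yet crowding can make such molecules less responsive. Some split fluorescent tags gain little brightness when repeated, probably because the copies cling together. A shortfall at 600 and 1,200 nM beacon, whatever its mechanism, should drag both constants downward.

Please revise to allow for a ceiling in the assay itself. A related beacon lags past about 300 nM while sealing seems unimpaired, though yours may differ. Put eight points within 11–225 nM, accepting an extrapolated kcat. Use 300, 600 and 1,200 nM to look for lags, and test any decline with a quencher-free gel assay before attributing it to substrate inhibition.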